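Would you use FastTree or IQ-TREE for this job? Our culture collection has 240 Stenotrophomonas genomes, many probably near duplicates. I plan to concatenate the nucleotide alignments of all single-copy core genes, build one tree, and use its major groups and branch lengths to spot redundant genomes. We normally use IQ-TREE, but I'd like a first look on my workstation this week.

FastTree is a reasonable choice here. Switching programs causes trouble when loci are chosen by a support cutoff set for IQ-TREE, because FastTree's higher values among close relatives can let almost everything through. You are including every core gene and reading groups and branch lengths, so supports neither select nor weight your loci. There is no cutoff to recalibrate and no need for a trial with both programs. Run `FastTree -nt -gtr core.fasta > overview.tree`, and use the tight clusters to flag redundant genomes.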